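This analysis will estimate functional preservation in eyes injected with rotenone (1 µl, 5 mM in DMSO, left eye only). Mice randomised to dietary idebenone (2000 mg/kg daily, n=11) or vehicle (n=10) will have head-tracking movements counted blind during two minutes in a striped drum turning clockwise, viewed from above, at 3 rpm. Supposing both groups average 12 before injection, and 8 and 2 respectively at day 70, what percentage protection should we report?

The direction of the drum matters because only one eye is injured. In mice, head tracking is driven mainly by the eye that sees the stripes moving from temporal to nasal. With clockwise rotation viewed from above, stripes on the animal's left travel from behind it towards its nose, so the response depends on the left eye. That is the injected eye, and the test is therefore the right way round. The healthy right eye should contribute little, which fits the fall to only 2 movements in the vehicle group.

Protection will be calculated as the fraction of the vehicle group's loss that idebenone prevents. Vehicle-fed mice fall from 12 to 2, a loss of 10 movements, while idebenone-fed mice fall from 12 to 8, a loss of 4. Treatment prevents 6 of the 10 lost movements, so we should report 60% protection.

We will also give the group means and the proportion of baseline response retained, which is about 67% with idebenone and 17% with vehicle. The 67% figure should not be labelled protection, because it includes the response that would have remained without treatment. Both groups age and become familiar with the drum over the same 70 days, so those changes would not explain the difference between them.

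The mouse will be the unit of analysis. We will compare day 70 counts between the 11 treated and 10 control animals with adjustment for baseline, and obtain a confidence interval for the percentage by resampling mice within groups, keeping each animal's two measurements together. Its width will depend on the individual counts and cannot be calculated from the means alone.

The result will read that dietary idebenone prevented an estimated 60% of the loss of head tracking driven by the injected eye at day 70.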